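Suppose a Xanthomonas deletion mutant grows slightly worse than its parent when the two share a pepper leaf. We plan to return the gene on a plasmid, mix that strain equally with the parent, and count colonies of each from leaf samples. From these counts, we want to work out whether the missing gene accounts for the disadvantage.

The output mutant-to-parent ratio equals the input ratio times relative multiplication. Dividing output by input therefore gives a competitive index reflecting everything up to harvest, including the plasmid's effects. A low early index thus cannot separate failed rescue from delayed rescue.

For subtle Pseudomonas syringae effector mutants in bean, plasmid rescue is undetectable at day 4 and largely achieved by day 14. In pepper, allow for this delay without counting on it. Use the native promoter, harvest well into the population plateau, and accept rescue if the index significantly exceeds an empty-vector mutant's.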